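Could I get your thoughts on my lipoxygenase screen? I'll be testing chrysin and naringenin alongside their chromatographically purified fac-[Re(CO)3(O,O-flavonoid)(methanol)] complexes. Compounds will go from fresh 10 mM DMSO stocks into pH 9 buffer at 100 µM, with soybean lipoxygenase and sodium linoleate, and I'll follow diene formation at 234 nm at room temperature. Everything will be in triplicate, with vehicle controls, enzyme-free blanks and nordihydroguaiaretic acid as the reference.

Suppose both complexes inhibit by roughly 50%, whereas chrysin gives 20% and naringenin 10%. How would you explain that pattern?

I'd first consider what actually reaches the enzyme. DMSO can coordinate rhenium and will probably replace some of the labile methanol, as water will in the buffer. To undermine your comparison, though, it would have to strip off a substantial share of the flavonoid. That is an anionic chelate on a robust Re(I) tricarbonyl core, so extensive loss from fresh stocks at room temperature is unlikely. You should be testing the intact chelate with an exchangeable sixth ligand.

Background absorbance deserves a closer look. At 100 µM, the complexes might contribute roughly 2 absorbance units per centimetre at 234 nm, and blank subtraction cannot correct slopes flattened by stray light. With 0.1% stray light, for example, you would lose about 10% of the slope at a total absorbance of 2, but would need to reach about 3 to halve it. Some inflation is therefore more likely than a wholly false result. Your enzyme-free blanks will show where you stand, and if their raw absorbance exceeds about 2, use a shorter path.

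I would read the pattern as coordination turning two weak inhibitors into moderately better ones, with IC50 values of roughly 100 µM. Both free flavonoids lack the catechol that helps nordihydroguaiaretic acid reduce the enzyme's iron, and both are largely ionized at pH 9. Chrysin's small advantage fits its flatter, more lipophilic structure. Rhenium occupies the 5-O/4-carbonyl site, so improved iron chelation is an unlikely explanation for the gain. More plausibly, the complexes hinder substrate access through additional hydrophobic contacts, or bind a residue such as histidine through the exchangeable site. Their similar activity suggests that the shared rhenium unit matters more than which flavonoid it carries. Running fac-[Re(CO)3(H2O)3]+ alongside them would help show how much that unit does alone.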